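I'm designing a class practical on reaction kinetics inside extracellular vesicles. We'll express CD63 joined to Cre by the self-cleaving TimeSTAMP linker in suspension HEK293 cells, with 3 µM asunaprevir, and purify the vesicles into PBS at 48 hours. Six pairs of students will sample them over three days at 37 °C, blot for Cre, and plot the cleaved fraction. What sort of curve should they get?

You are treating removal of an inhibitor as time zero. That works only if the reaction can proceed in the material you have isolated, and activity in living cells is no promise of that. Where it can't, every time point just repeats the state at harvest.

For these vesicles, expect a flat line near zero. The fusion, at about 100 kDa, will dominate each lane, and free Cre, at about 38 kDa, will be barely visible even on day three. Students would probably decide that the linker is dead, or fit a rate to noise. Residual drug may contribute, but the explanation is unsettled, and vesicles that have never met the drug show no further cleavage either.

The amount of free Cre is decided during production, so have the class compare production conditions. Grow one culture with no asunaprevir from transfection onward and another in 3 µM, and harvest both at about 48 hours. The untreated vesicles will contain free Cre, seemingly because the linker is sluggish enough for some fusion to be packaged. Have the students load equal particle numbers and calculate free/(free + fusion) for each batch, fresh and after 24 hours at 37 °C. They should find a clear difference between the batches, and none from warming.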